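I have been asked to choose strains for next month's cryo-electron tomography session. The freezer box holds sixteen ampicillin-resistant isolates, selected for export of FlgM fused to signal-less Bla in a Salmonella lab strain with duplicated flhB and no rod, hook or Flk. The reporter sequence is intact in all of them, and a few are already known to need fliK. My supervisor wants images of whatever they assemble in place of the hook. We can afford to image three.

There may be no substitute hook to image. With recessive flhB mutants masked, roughly half this box could be secY (prl) mutants sending the intact reporter through Sec. I will delete fliP in each, set aside those that stay resistant, and sequence their secY. In the others I will sequence fliQ, fliP and fliR, because a weakened pore lets FliK throw the switch without any structure, probably by slowing its passage. FliK dependence alone therefore cannot justify microscope time. I will hold the booking until I know whether any isolate escapes both explanations.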